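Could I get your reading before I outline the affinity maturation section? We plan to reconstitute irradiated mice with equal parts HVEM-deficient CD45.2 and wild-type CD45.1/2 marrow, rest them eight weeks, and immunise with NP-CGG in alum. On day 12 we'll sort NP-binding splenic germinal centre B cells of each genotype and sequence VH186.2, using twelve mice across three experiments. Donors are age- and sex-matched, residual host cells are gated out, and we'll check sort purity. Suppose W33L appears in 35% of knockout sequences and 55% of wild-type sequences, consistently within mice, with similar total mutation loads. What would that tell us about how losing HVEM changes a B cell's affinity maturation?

W33L raises the affinity of canonical VH186.2 antibodies for NP roughly tenfold, so its frequency is a reasonable measure of selection at day 12. A lower frequency could simply reflect less hypermutation, but similar mutation loads argue against that. Host contamination and differences in immunisation are also poor explanations, given your gating, purity checks and consistent pairing within mice.

The congenic strains deserve a thought, because this response depends on the Igh b allotype. Provided both donors are on the usual C57BL/6 background, they share it, and I would not expect the CD45 difference alone to produce a twenty-point gap.

What I cannot dismiss is the assumption that 55% represents normal maturation. Your two populations compete for the same antigen and T cell help. HVEM on B cells engages BTLA on follicular helper cells and restrains that help, so knockout cells may obtain more than their affinity would ordinarily earn. That could let low-affinity knockout cells survive, reducing their W33L frequency. It could also squeeze out low-affinity wild-type cells, raising theirs. If an entirely wild-type chimera gave 55%, the knockout cells would have fallen behind. If it gave 35%, they would be maturing normally while forcing harsher selection on their neighbours. Both possibilities produce your result in every mouse, so replication cannot separate them.

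I would therefore read it as showing that HVEM-deficient cells are less enriched for the high-affinity mutation than the wild-type cells competing with them. I am confident of that relative statement, and relaxed selection is a plausible explanation, but calling it impaired maturation risks assigning the change to the wrong population.

Outline the section around competitive selection, and add one group to the same three experiments: chimeras made with HVEM-sufficient CD45.2 marrow and the same CD45.1/2 partner. Comparing each compartment with its counterpart in those controls will tell you whether the knockout fell, the wild type rose, or both moved.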